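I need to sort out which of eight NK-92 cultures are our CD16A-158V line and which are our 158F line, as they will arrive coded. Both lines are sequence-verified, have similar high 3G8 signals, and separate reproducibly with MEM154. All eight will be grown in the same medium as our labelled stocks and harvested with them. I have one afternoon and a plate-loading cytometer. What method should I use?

Staining would have me identify one class by lack of signal, and I know that a rule learned on bright material can leave dimmer positives looking negative. For that to happen, the true positives must fall too near background. They can with NK-92 transfectants, where V may stain weakly with MEM154 despite clear 3G8 binding, probably through low receptor density. Donor controls alone would never justify calling such cells F.

But I'm not relying on donors. These very lines, with known sequences and comparable expression, are reliably distinguished under these culture conditions, which is the circumstance in which MEM154 can be interpreted. I'll do the normal stain with 3G8, MEM154 and isotypes, and match each coded culture to the labelled stock that it resembles.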